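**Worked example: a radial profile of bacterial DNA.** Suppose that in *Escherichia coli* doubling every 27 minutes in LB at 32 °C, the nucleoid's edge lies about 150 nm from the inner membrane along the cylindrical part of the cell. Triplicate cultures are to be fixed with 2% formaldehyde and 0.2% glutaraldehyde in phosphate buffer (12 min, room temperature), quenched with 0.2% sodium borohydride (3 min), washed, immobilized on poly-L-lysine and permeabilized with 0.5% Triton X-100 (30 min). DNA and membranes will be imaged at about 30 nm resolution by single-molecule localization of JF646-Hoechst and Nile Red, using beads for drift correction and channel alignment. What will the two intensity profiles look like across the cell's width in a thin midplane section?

I first need to know whether a 150 nm gap survives preparation. Fixation can reshape a nucleoid, but erasing this gap would require the DNA to expand outward by over 100 nm on each side, a large fraction of the cell's radius. Formaldehyde with glutaraldehyde crosslinks the crowded surrounding cytoplasm before detergent arrives, so I would expect shifts of perhaps a few tens of nanometres at most.

I also wonder what Nile Red marks after Triton, which can extract inner-membrane lipid. The more resistant outer membrane and residual hydrophobic material should still outline the cell. The two membranes are only roughly 20–30 nm apart, so a bias toward the outer one would slightly enlarge the apparent gap without changing the pattern. At 30 nm resolution, with aligned channels and a thin section, the separation remains easy to resolve.

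I therefore expect two narrow Nile Red peaks, roughly a micrometre apart, with inner and outer membranes unresolved. Between them, the DNA should form a broad band, possibly lobed or dipped centrally in individual cells. Its edges should lie roughly 150–180 nm inside each membrane peak, leaving a clear DNA-poor zone on both sides.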